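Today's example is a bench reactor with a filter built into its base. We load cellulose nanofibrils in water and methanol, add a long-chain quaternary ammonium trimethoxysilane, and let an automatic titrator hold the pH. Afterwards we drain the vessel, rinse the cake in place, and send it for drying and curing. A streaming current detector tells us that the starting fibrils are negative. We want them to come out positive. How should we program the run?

Set the titrator to pH 8 and the timer to 24 hours. Many of you would have chosen pH 4, because that is where silanols are stable. But stable silanols are slow to condense. The acidic recipe leaves that job to the oven, and our rinse comes before the oven. Practically all the reagent can leave through the filter. Near pH 8 it stays, probably because it condenses while still in the vessel.

So hydrolyze the silane in water at pH 8 for two hours, allowing about 60 mmol per gram of dry cellulose. Add it to the fibrils to give roughly two parts water to one part methanol, and stir for the day without heat. Rinse with water, freeze-dry, and cure at 110–150 °C for one to three hours.

The evidence covers just one silane and one kind of fibril, so wash a portion with ethanol, redisperse it in water, and confirm that the detector reads positive. Look at it by electron microscopy too, because you pay for retention with some aggregates.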